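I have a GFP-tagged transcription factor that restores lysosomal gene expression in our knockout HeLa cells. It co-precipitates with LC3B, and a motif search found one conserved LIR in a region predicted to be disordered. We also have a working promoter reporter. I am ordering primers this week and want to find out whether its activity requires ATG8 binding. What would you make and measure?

Most people would change positions 0 and +3 to alanine and confirm loss of LC3B binding. That mutant can keep most other ATG8 interactions and remain active, falsely suggesting independence.

Order primers for two mutants together: that substitution and a deletion spanning about −1 through +8, which also removes the C-terminal flank. Avoid any nuclear localization signal. This span has support from only one protein, so be ready to adjust it.

Replace your GFP tag with FLAG. The decisive experiment compares wild type and both mutants on all six GFP baits, namely LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, alongside GFP alone. Lyse nuclei well and probe for FLAG, GFP and p62. Include wild type with LC3B F52A/L53A to check docking-site dependence.

Normalize bound FLAG to input and recovered GFP. Reserve the label "binding-deficient" for a mutant that consistently loses most binding to each paralog that wild type recognizes.

Then take both into your reporter and rescue assays, checking levels, stability, localization and DNA binding. Finally, knock down paralogs singly. A relevant knockdown should reduce wild-type activity more than deletion activity.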